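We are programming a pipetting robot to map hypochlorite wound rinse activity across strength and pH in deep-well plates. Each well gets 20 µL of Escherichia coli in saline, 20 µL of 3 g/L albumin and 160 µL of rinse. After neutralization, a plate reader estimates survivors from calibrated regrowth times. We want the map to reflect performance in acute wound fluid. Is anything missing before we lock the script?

Peptides are missing. Without their chlorine demand, your map may exaggerate killing by several logs. Raising protein with albumin and erythrocytes risks the opposite error.

Keep your volumes, but replace the saline with sterile pH 7.2 broth containing 1.5% casein peptone, 0.5% soy peptone and 0.5% NaCl (w/v). Wells then hold 2 g/L peptone and 0.3 g/L albumin. Program a two-minute pause before dispensing rinse, and neutralize at 1, 5 and 15 minutes. Recalibrate regrowth in this mixture. Agreement with exudate remains uncertain, so check partially killing wells against 10% acute exudate.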